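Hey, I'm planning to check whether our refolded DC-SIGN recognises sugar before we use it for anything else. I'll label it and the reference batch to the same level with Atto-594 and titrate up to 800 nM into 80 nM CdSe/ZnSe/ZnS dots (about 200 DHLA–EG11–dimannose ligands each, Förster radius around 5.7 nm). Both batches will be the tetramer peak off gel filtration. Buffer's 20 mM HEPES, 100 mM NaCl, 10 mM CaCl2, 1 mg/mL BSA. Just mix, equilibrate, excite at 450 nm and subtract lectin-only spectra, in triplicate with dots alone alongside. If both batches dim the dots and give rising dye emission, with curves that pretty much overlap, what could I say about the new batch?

I picture a tetramer coming off the column, being labelled and then entering the cuvette. It meets 10 mM calcium, ample to fill its sugar-binding sites, at moderate salt and, I assume, near-neutral pH. BSA limits its loss to the walls while it waits. Nothing here should inactivate it, and the matched labelling makes the two batches' signals comparable.

Could it light up without recognising sugar? Free in solution at 800 nM, its neighbours are roughly 100 nm away, far beyond a 5.7 nm Förster radius. Direct dye excitation is subtracted, and absorption by the dye could dim the dots by only a few percent. It therefore has to sit on a dot to give substantial sensitised emission. A misfolded protein might stick nonspecifically, but it faces a hydrophilic glycol and sugar coat, with BSA in large excess. For a clean tetramer fraction to stick in a way that also reproduces the reference curve would be quite a coincidence. Reversal with excess mannose would be a quick confirmation, but I would expect it to work.

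Once it lands, several of its binding domains can engage neighbouring sugars, so it probably holds very tightly. With 80 nM dots, the curve may then mostly count binding-competent tetramers until the surface fills. A largely inactive batch would be obvious, but a modest affinity loss, or one faulty domain in some tetramers, could be hidden.

I would say that the new batch is tetrameric, has refolded into a form that recognises the dimannose-coated dots, and has binding activity comparable to the reference in this assay. That is a sound basis for using it. I would stop short of claiming an identical Kd or that every site is active, since those need a more dilute titration or a monovalent binding measurement.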